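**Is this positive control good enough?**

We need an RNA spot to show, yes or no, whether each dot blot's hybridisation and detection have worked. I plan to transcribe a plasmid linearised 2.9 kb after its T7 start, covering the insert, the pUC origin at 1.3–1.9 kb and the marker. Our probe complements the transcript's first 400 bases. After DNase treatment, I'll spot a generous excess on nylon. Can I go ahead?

**Best answer**

You are copying through vector DNA, where unlabelled signals can leave products unfinished. In particular, a pUC origin can make about half of T7 polymerases quit, probably at a terminator-like site, so your tube may well contain two RNA lengths. That spoils work that needs a uniform size, an accurate molecule count or the sequence beyond the stop.

Your probe, however, binds within the first 400 bases, which are made long before the polymerase arrives at the origin. Short and long transcripts both carry the whole target. A dot blot doesn't separate them, and you are only asking whether a signal appears, so termination cannot change your answer.

Use the template you have, and transcribe, DNase-treat and spot as planned.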